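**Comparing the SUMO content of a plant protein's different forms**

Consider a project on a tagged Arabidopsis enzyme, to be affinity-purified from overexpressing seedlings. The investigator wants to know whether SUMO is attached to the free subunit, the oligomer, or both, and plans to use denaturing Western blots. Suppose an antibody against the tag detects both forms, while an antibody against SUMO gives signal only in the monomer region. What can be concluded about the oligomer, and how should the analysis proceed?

A protein that remains assembled during SDS-PAGE can carry modifications that antibodies fail to recognize. The SDS-resistant dimer of the fly kinase Fused shows neither SUMO nor phosphoserine 482 on a blot, although monomers released from it show both. Oligomers of the related mouse kinase Ulk3 likewise conceal SUMO. Whether the effect extends to an unrelated plant enzyme is uncertain, so the blank band leaves this oligomer's SUMO status open.

Familiar controls cannot settle the matter. Tag staining establishes transfer, and staining of the monomer establishes that the SUMO antibody is active. Neither measures accessibility within the oligomer, which can vary from one epitope to another. The Fused dimer, for instance, still binds an antibody against its activation-loop phosphosites.

The informative experiment examines the oligomer's subunits after they have been separated. Begin by running the purified enzyme on an SDS gel and excising the oligomer, located with size standards. Recover the protein by electroelution and concentrate it. Isolation must come first, since subunits released in an unfractionated sample would be indistinguishable from the monomers it already contained.

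Next, subject the recovered protein to prolonged incubation in 2× SDS loading buffer. Fused dimer dissociates over 4 to 8 days at −18°C, whereas it appears to withstand the customary five-minute boil. For the plant enzyme, these cold conditions serve as an initial trial whose success must be verified.

To do so, load equal aliquots of intact and incubated oligomer in adjacent lanes and probe for both the tag and SUMO. The experiment is interpretable only when the tag reveals oligomer in the former lane and monomer in the latter. Then calculate SUMO signal divided by tag signal for each. A larger ratio in the released monomers indicates that the intact band under-reports SUMO.

Assign the oligomer's modification state from the released subunits, once their conversion has been confirmed.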